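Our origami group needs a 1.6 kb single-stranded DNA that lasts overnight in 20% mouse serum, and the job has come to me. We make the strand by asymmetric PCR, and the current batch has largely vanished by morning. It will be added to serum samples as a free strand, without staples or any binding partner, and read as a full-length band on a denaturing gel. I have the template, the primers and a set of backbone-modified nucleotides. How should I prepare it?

The modified nucleotides are α-thio-dNTPs, which introduce phosphorothioate linkages that slow nuclease attack. My instinct is to use as much as the polymerase will accept.

That would be a mistake for a wireframe origami scaffold. There, serum survival peaks at around 15–20% substitution, because folding suffers at 35% and is poor at 50%, while PCR still works. Extra staples do not visibly help. But this strand is never folded into a particle, and I will read it denatured. The folding limit does not apply, so I can go ahead and raise the substitution as far as synthesis allows.

1. I will prepare mixtures with 0, 20, 35 and 50% α-thio-dNTPs, replacing all four nucleotides equally and keeping each at 200 µM in total. For 50%, that means 100 µM normal and 100 µM α-thio nucleotide. These percentages describe the mixture, since I am not measuring incorporation.
2. I will run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. At 50% I expect about half the usual yield or better. If the band is still strong, I can try a higher share.
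3. I will gel-purify the full-length single strand and pool reactions until I have enough.
4. I will incubate equal amounts of each preparation in one lot of 20% mouse serum, taking samples at the start and the next morning and stopping digestion as I collect them.
5. I will run the samples on a denaturing gel beside a serum-only lane, then divide each final band intensity by its starting intensity.

I will take the most heavily substituted preparation that gives enough clean, full-length product, provided the gel confirms that it lasts the night. There is no reason to hold this strand to 20%.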